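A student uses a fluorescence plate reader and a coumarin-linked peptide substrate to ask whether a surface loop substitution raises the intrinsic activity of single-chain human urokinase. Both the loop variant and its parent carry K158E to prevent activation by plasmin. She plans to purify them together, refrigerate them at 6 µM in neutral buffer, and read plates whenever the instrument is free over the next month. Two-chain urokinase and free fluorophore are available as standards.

**1. Most people would pipette from the refrigerated stocks and compare slopes. Why could that mislead?**

K158E can still be cleaved after residue 158, apparently by urokinase itself, creating the normal active enzyme. Weeks at 4 °C can convert enough to outweigh an intrinsic activity well below one percent. A variant that merely activates faster would look like a more active zymogen. Fluorescence cannot tell the two apart any better than absorbance can.

**2. How should she store and measure the proteins?**

The essential step is to add 10 mM benzamidine to both stocks, in PBS at pH 7.4, directly after purification and dialysis. For each plate, she should concentrate an aliquot while it is inhibited, exchange it into inhibitor-free buffer by size exclusion, assay at once, and discard the excess. Any benzamidine carried over will slow the reaction.

She can start with 100 nM protein and 50 µM substrate at 37 °C, adjusting for the reader's range and including blanks and two-chain enzyme. After converting fluorescence to product concentration, she calculates the apparent active fraction:

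f = v / [kcat × E × S / (KM + S)]

Here v is the blank-corrected rate, E is total enzyme concentration, and S is substrate concentration. Both constants must come from her two-chain standard with this substrate.

**3. How can she tell whether the values belong to the zymogen?**

Support for mutant activation is slim, and month-long protection is untested, so she should plot f from day zero. An increase beyond replicate error calls for a new batch, even with clean gels. Fresh protein that matches the blank warrants only an upper limit.

Because two-chain enzyme coelutes with zymogen, every session also needs gels. Reduced bands near 36 and 24 kDa indicate activation. Nonreduced bands near 38 and 20 kDa indicate a nonactivating cut at Lys135/Lys136.

To test for foreign proteases, she can store an identically purified catalytic serine-to-alanine mutant beside her protein, both uninhibited. It should stay intact if none is present. Tryptic peptides cut after Glu158 would support cleavage at the mutated site.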